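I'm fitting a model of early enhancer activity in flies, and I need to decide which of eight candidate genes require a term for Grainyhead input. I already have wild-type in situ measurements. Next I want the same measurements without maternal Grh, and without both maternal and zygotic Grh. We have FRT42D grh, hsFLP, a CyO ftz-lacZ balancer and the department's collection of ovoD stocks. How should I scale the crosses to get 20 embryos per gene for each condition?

Budget for manual sorting, because extra ovoD vials will not supply these embryos. Flies carrying grh over the usual 2R ovoD chromosome die, probably because that insertion disrupts grh.

Cross hsFLP; FRT42D grh/CyO females to FRT42D ubi-GFP males, and warm the larvae to 37°C for an hour or two on two successive days. Mate non-Curly virgins to males lacking GFP. Under fluorescence, keep the live embryos with no GFP, since any germline retaining the wild-type chromosome arm makes glowing eggs.

The screening load is target/(negative fraction × fraction recovered at the right stage). Measure both fractions first. If they were 0.05 and 0.5, twenty embryos would mean screening 800. Combine probes so that each embryo serves several genes.

Wild-type fathers give your maternal-only condition. Heterozygous fathers make half the clone embryos zygotic nulls, so double that collection. However, ftz-lacZ can stay undetectable without maternal Grh, and fitting every stripeless embryo as a null could make you discard a real Grh input. Unless about half show stripes, validate another marker or model that collection as a mixture of unknown individual genotypes.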